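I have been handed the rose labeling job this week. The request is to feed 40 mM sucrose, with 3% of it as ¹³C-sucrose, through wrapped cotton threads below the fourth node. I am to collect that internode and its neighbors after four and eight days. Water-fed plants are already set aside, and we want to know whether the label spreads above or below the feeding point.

My first question is whether cotton will carry this solution. At 300 mM or higher, I would expect a risk of sugar crystals even under wrapping, and I would immerse a cut leaf rachis instead. But I am using 40 mM, comfortably below the 200 mM working limit for wicks, so I will follow the request. I will thread each wick through a 0.5 mm hole about 5 mm below the node, glance at it when refilling, and compare each internode's enrichment with that of the water-fed plants.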